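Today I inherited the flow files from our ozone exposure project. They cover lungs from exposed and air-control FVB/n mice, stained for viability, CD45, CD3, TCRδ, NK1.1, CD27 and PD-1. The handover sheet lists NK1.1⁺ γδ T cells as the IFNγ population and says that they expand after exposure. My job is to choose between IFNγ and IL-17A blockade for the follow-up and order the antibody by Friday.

My choice hangs on that population label, and I doubt it. NK1.1 goes with CD27⁺, IFNγ-biased cells in C57BL/6J. These animals are FVB/n, where it leans toward CD27⁻, IL-17-biased cells, particularly lung Vγ6⁺ cells. Trusting the sheet could have me blocking the wrong cytokine.

I will return to the live CD45⁺ CD3⁺ TCRδ⁺ singlets and split them on CD27 alone, using a fluorescence-minus-one tube for the cutoff. Then I can compare each subset between exposures. I won't make NK1.1 a condition for the IFNγ-biased group, since that would drop cells that belong there.

Next I will overlay the expanded population. If it is CD27⁻, CD3-bright and PD-1-high, it is probably Vγ6⁺, and IL-17A becomes the stronger candidate.

Support for this strain difference is modest, and ozone might itself alter the markers. Before ordering, I want fresh cells given three hours of PMA, ionomycin and brefeldin A and stained for both cytokines. That will show what they can make, while the blockade will test whether it matters.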